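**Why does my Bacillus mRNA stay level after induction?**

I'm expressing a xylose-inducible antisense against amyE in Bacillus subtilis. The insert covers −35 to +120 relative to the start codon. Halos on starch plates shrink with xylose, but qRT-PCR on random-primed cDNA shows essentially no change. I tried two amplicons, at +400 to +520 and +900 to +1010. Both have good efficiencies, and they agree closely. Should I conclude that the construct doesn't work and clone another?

Keep the construct for now. Both amplicons lie downstream of the paired site, and that RNA can persist after the site is cleaved. Their agreement cannot show that silencing failed.

Rerun your cDNA, provided the RNA was DNase-treated, with a forward primer near +25 and a reverse near +190. This product crosses the +120 boundary, so it requires message that is continuous through most of the targeted region. Don't put both primers inside, or you will also amplify the antisense and plasmid.

For each amplicon separately, calculate the fraction remaining as 2^(−ΔΔCt), where ΔΔCt is target-minus-reference Ct with xylose minus that without. A drop in the new amplicon alone indicates local loss. Reports of this are few and mixed, so let that comparison decide for your strain.

Check that pure plasmid gives no meaningful product and that xylose has no effect in empty-vector cells. An equal mix of induced and uninduced RNA, reverse-transcribed together, should give their linear average.

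If nothing falls, confirm antisense expression and assay amylase quantitatively, since translation could still be blocked.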